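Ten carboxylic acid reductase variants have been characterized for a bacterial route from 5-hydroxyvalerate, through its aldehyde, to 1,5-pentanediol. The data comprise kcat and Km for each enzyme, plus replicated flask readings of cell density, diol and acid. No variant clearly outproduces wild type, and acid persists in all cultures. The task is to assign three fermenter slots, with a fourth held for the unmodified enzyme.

Residual acid comes from substrate never reduced and from aldehyde oxidized back. Aldehyde forms at v = kcat × S/(Km + S) per enzyme, where S is acid concentration. When formation exceeds downstream capacity, aldehyde accumulates, damaging cells and returning to acid. Thus both insufficient and excessive activity leave acid.

Low-flux flasks may never reach that capacity, so fermenter candidates must span v. Among normally growing variants that maintain flask titer, choose the slowest over plausible S, the best producer and one filling the largest gap. This argument has little direct confirmation, so let replicated fermentations decide.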